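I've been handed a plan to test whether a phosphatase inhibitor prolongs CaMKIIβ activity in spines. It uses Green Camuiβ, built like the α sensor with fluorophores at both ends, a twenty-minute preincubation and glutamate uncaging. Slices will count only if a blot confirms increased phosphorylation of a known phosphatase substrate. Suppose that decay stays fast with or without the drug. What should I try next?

Most people would suspect poor drug penetration, but the blot would already show that the inhibitor acts in the tissue.

I'm less comfortable seeing the enzyme only through one decorated version. Labels can alter how molecules pack together, and differently for each carrier. Dyes on fibre-forming peptides change their apparent mixing when swapped, probably for that reason.

My labels sit on subunits that must assemble to phosphorylate their neighbours. If they assemble badly, there should be little phosphate for the inhibitor to protect, and I might wrongly decide that phosphatases don't limit β activity.

So I'd check oligomeric state next. The design preserves α holoenzymes but seems to disrupt β in lysate, though its behaviour in neurons is uncertain. I'd compare the sensor with singly tagged β by fluorescence-detection size exclusion, excluding cleavage on a gel. I'd also image its autophosphorylation mutant, since matching decays would suggest that sustained activity is already missing. If assembly is poor, I'd try untagged subunits or new linkers, confirm recovery by sizing, and only then retest the inhibitor.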